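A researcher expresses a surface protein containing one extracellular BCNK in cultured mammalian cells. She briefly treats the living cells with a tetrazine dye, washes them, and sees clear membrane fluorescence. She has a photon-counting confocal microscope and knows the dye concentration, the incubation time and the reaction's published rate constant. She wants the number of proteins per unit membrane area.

**1. Can she calculate how much of the protein is labeled?**

She cannot do so reliably. The published constant describes molecules in solution. On cells, a rapid phase ends within about two minutes and a far slower one takes over. Under tolerated conditions, even an accessible site may be only about one-fifth labeled. Assuming half to full labeling would then put density 2.5 to 5 times too low. Nor should she chase completion, because longer, warmer or stronger treatments yield progressively less, and cells may suffer above about 1.6 µM dye.

**2. What procedure should she follow?**

She should count the protein independently, as follows.

- She fuses eGFP to its cytoplasmic side and labels pre-chilled cells with about 1.5 µM dye for 5 minutes, on ice to limit uptake.
- She reacts a separate dye aliquot with 500-fold excess BCNK for 30 minutes, since unreacted tetrazine dims the fluorophore.
- She performs fluorescence correlation spectroscopy on that aliquot and on dissolved eGFP at her imaging settings, obtaining B = count rate / particle number for each.
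- She images 15-40 cells through their equators without saturating the detector and uses one membrane mask for both colors.
- She computes N = mean counts / (pixel dwell time × B) and divides the eGFP figure by 0.8 to include dark molecules.
- She takes N(dye) / N(eGFP) as efficiency and N(eGFP) / (πw₀z₀) as density, with w₀ and z₀ being the lateral and axial radii of the focus.

**3. How does she know whether to trust the answer?**

Cells lacking BCNK should barely stain, and efficiency should not track expression. If a 1:1 fluorescent ligand exists, saturating the unmodified protein should give 100% occupancy after correction for unlabeled ligand. She must repeat the efficiency measurement for every site, ligand state, dye and cell type. The one-fifth guide rests on narrow evidence and laboratories disagree, so her own measurement is the test of whether it applies.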